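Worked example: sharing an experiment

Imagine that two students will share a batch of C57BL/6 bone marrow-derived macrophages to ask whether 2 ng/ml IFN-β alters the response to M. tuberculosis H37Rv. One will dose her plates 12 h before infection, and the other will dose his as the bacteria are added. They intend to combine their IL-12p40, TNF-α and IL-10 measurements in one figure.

A combined figure could wrongly suggest that IFN-β barely affects IL-12p40. Her schedule raises this cytokine, while his lowers it by roughly two-thirds. TNF-α also switches direction, although its rise is smaller. IL-10 increases with either schedule and gives no warning.

The students should dose separate wells 12, 8 and 0 h ahead, each with identically handled vehicle wells, and infect them all at once. After 24 h, they should compare each schedule's cytokines with its infected controls. Each schedule gets its own prediction and its own panel.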